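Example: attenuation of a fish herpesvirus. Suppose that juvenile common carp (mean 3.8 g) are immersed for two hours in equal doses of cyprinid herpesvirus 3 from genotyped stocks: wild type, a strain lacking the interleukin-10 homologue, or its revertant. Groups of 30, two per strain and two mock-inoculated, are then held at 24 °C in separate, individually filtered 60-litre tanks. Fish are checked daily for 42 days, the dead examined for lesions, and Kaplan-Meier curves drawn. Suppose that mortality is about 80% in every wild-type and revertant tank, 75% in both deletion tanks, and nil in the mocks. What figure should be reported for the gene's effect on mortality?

The similar mortalities are informative provided that the deletion group received the intended virus and that handling did not itself kill the fish. Each step can be checked for such side effects.

Netting and two hours of immersion disturb skin mucus, which can ease viral entry, while bath walls and residual culture medium may adsorb or stabilise some virus. These effects apply equally to all three strains, and deleting a secreted cytokine homologue gives little reason to expect different adsorption. Holding at 24 °C favours disease, as intended. Filters and aeration could allow ammonia or oxygen stress, but about 114 g of fish in 60 litres is a modest load, and every mock fish survived. Carcasses shed virus between daily checks, but that also happens in every infected group.

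The more serious possibility is that a mislabelled stock, wet net or splash introduced wild-type virus into the deletion tanks. To conceal substantial attenuation, it would have to cause most of the deaths in both tanks, to nearly the same extent as deliberate inoculation. The stocks were genotyped, the water systems are separate, and the mocks, as sensitive sentinels, suffered no deaths. Transfer would also tend to produce delayed deaths or disagreement between duplicate tanks. Genotyping virus from a few dead fish would confirm its identity, but nothing here suggests a mix-up.

The figure to report is therefore an observed reduction of about 5 percentage points, 75% against 80% for both wild type and revertant, described as no detectable effect on mortality. This amounts to three fish in 60. A rough 95% interval, ignoring tank effects, runs from 20 points lower to 10 points higher mortality with the deletion. The gene is dispensable for high mortality under these conditions, although a modest contribution is not excluded.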